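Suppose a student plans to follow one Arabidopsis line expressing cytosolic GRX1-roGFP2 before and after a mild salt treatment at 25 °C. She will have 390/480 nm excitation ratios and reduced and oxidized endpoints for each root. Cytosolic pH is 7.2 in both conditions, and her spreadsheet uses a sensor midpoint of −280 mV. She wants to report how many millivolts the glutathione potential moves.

**When could −280 mV mislead?**
It can affect absolute potentials and comparisons between constructs, which call for each construct's own midpoint. Purified GRX1-roGFP2 titrates roughly 10 mV more negative than free roGFP2, although that shift is unconfirmed in cells.

**Does this affect her answer?**
No. She is subtracting readings from one construct at one pH, so the midpoint cancels.

**What should she calculate?**
With OxD as the degree of oxidation, the change is 12.85 times the difference in ln[OxD/(1 − OxD)], in mV. She should keep her spreadsheet and report that change.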